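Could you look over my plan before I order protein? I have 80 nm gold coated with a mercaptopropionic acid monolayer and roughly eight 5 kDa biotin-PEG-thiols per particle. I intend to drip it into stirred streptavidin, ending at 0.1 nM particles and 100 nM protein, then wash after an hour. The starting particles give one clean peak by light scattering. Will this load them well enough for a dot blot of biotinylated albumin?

How quickly a tethered biotin captures streptavidin depends on whether it clears the surrounding coating. When a few biotins sit within dense PEG as long as their own tethers, they are largely hidden, and binding can slow ten thousandfold or more. Your background is mercaptopropionic acid, which is only a few atoms long. There is no brush to hide a biotin on 5 kDa PEG, so your conventional plan is appropriate.

You have 0.8 nM biotin, giving a 125-fold protein excess. Expected occupancy is 1 − exp(−kCt), with association constant k, protein concentration C and time t. Even taking k as 10⁵ M⁻¹s⁻¹, a hundred times below the solution value, 100 nM for an hour gives kCt = 36. Accessible sites should be essentially full.

Order enough for the recipe as written. Keep dripping the gold into stirred protein to limit bridging, and wash thoroughly, since leftover streptavidin would compete on the blot. Recheck the size for aggregates, then run your blot with plain albumin as the negative control.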